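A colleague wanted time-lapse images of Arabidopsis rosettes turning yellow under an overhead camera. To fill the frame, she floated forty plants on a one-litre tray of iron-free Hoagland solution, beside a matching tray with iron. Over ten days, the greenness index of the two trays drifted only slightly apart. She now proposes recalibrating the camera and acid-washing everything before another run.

Review: First reduce each tray to two or three plants, or ten at most, with the normal concentrations of manganese and zinc. Yellowing seems to depend partly on these metals entering through transporters that iron hunger switches on. Forty plants divide the supply so thinly that leaves can remain green despite lacking iron, and neither calibration nor washing would change that. Use extra trays to recover plant numbers. How much colour will shift in this rig is unknown, so image a few densities, and measure leaf manganese, zinc and iron before suspecting contamination.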